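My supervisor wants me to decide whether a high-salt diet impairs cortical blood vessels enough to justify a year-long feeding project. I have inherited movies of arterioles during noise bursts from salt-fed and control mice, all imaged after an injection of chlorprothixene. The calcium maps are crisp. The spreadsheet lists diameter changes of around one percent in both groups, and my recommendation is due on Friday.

Calling the diet harmless would be premature, because even my controls barely dilate. Chlorprothixene can all but erase arteriolar responses while sparing wide-field calcium, so those crisp maps cannot reassure me.

If awake imaging is impossible, I will repeat both groups under about 1% isoflurane with no chlorprothixene, allowing for a later peak. Dilation should survive at that dose, though it reportedly weakens above about 1.5%. Findings differ among labs, so before recommending anything I will check that control responses stand clearly above silent trials.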